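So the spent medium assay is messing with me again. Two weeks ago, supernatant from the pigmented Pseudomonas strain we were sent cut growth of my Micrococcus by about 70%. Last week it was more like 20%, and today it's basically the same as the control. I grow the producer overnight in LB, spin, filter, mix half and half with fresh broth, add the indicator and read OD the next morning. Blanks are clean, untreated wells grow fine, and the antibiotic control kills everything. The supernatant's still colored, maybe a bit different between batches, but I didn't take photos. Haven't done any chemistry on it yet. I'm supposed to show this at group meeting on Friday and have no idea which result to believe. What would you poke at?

My bet is that the producer is making less of the active compound each time. Your controls suggest the readout works, so all three results may be real. Color won't tell you much, since Pseudomonas can make several pigments.

I'd poke at these, in order:

- The producer may have drifted. If you've been subculturing or picking from an aging plate, regulatory mutants (gacS, gacA or lasR) can take over. Restreak from the earliest frozen stock and look for mixed colony types.

- The overnights may differ. Phenazines and many other antimicrobials appear late and depend on aeration. Fix the starting OD, temperature and harvest time, and try 10 mL in a 100 mL flask at 200 to 250 rpm.

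- The indicator inoculum may have crept up, which can swamp a modest inhibitor while the antibiotic still works. Start at OD 0.005 to 0.01 every time, and take readings during growth, since a delay can vanish by morning.

- Handling may be costing you activity. Use fresh supernatant and the same filter type, preferably PES or PVDF, because nylon can bind small molecules.

For Friday, restreak today, then grow three colonies from the stock and three from your current plate. Test them on one plate against one indicator suspension, in twofold dilutions from 50%, alongside any leftover old supernatant. If only the stock cultures work, it's drift. If both work, suspect the earlier growth or assay conditions. If neither does, try a 48 hour harvest or King's A medium.

Include cell-free blanks for each supernatant and a half-strength LB control, and check the pH, because spent LB is depleted and alkaline, which could have contributed to that first 70%. Photograph and scan each batch, and freeze aliquots. If it's pyocyanin, absorbance near 690 nm after shaking in air gives a rough measure.

At group meeting, show all three runs by date and call it inhibition that hasn't yet reproduced. Don't average them.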